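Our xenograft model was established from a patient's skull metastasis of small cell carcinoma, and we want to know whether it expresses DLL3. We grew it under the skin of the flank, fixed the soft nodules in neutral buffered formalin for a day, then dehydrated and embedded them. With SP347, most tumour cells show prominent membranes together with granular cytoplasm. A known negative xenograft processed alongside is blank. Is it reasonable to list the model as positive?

It is, and you can score it in the usual way. False membranous SP347 staining is a concern after prolonged decalcification in formic/hydrochloric acid, which can also diminish real expression. In that setting, membrane staining without cytoplasmic staining should be reported as indeterminate. Your model originated in bone, but the tissue on the slide is a flank nodule that was embedded without decalcification, so that concern does not apply. Granular cytoplasm with accompanying membrane staining is a recognised genuine pattern. Record both compartments and list the model as DLL3-positive.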